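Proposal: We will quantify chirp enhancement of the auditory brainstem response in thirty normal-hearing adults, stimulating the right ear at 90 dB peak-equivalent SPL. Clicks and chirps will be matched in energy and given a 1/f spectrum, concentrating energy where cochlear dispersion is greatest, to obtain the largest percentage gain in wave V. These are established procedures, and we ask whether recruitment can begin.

Review: The rationale counts what a boosted input does at its intended destination, but omits what it does elsewhere. An input that also reaches a second destination can reinforce the response there, provided that it arrives with the local input. Offset the two, and some of that reinforcement may be lost.

Your boosted low frequencies also reach the cochlear base. They coincide with its high-frequency drive in the click, but precede it in the chirp. You would be reporting a reduced enhancement as the best attainable.

Please revise before recruiting. A supra-threshold chirp diminishes basal responses, probably because of this offset, and a 1/f tilt magnifies the loss while leaving percentage apical gain roughly unchanged. White therefore gives more benefit than pink, wave V included. Make white your primary condition. As the evidence is thin, verify the balance by recording both stimuli in quiet and in matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Subtract successive responses, align click and chirp within bands, and calculate the percentage change in absolute amplitude integrated over a window of about 4 ms around each band's own wave V.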